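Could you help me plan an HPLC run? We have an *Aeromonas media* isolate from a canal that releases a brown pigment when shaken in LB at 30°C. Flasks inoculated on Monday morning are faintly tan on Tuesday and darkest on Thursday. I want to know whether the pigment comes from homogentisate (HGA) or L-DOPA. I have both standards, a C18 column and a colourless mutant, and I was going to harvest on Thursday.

Move the harvest to Tuesday, when colour first appears. Free HGA can be nearly gone while a flask is still darkening, probably because it oxidizes quickly and its products go on polymerizing. Thursday's sample could show only L-DOPA, which also occurs in unpigmented *Aeromonas*, and lead you to the wrong pathway.

1. Locate the start of browning in a pilot flask, by eye or by reading filtered supernatant at 400 nm.
2. In the real run, sample at that first tint, and also before and after it at intervals of 12 h or less. Half a day either way can cost most of the signal. If you can afford only one sample, take it at the first tint without waiting. Sample the mutant alongside.
3. Promptly spin out the cells at 16,000 × g for 10 min. Add 100 µL of glacial acetic acid per mL of supernatant, spin again, and store at −20°C.
4. Dilute threefold in 10 mM acetic acid and pass through a 0.45 µm filter.
5. Inject 20 µL onto the C18 column (4.6 × 250 mm, 5 µm). Run 90% 10 mM acetic acid and 10% methanol at 1 mL/min.
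6. Monitor HGA at 290 nm and L-DOPA at 260–280 nm. Expect HGA near 8.7 min, but trust your own standards.
7. Confirm peaks by spiking, or by negative-ion electrospray mass spectrometry at m/z 167 for HGA and 196 for L-DOPA.

HGA in the parent but not the mutant supports pyomelanin. The strongest evidence would be that deleting *hppD* removes both HGA and colour, and that complementation restores both.

This timing rests mainly on one high-yielding strain, so let your own series locate the peak. If a brown sample lacks HGA, go earlier before ruling it out.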